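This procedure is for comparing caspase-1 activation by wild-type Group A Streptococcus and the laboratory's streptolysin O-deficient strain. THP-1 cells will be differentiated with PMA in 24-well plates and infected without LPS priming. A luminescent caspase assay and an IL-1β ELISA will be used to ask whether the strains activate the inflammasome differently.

The deficient strain may enter these cells in greater numbers, as one such mutant is known to do. Opsonizing that mutant raises entry further and brings its IL-1β near wild-type levels, so a serum-only comparison could overlook a contribution.

1. Grow each strain to log phase with and without 1:200 pooled human serum, to expose any serum dependence.
2. Infect at MOI 10 for 30 minutes. Apply 100 µg/mL penicillin and 50 µg/mL gentamicin for 1 hour to kill external bacteria.
3. Wash four times, lyse in 0.025% Triton and plate, because input does not establish load.
4. Keep sister wells in antibiotics for caspase-1, IL-1β and later plating, since survival may differ.
5. Where loads diverge, repeat every arm with cytochalasin D or vehicle and verify the block by plating. Counts alone cannot explain release, which in some macrophages proceeds without ingestion.
6. Accept uptake as a credible contributor only if the readout falls under that block. If loads and survival agreed from the outset, report the comparison as made at comparable load.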